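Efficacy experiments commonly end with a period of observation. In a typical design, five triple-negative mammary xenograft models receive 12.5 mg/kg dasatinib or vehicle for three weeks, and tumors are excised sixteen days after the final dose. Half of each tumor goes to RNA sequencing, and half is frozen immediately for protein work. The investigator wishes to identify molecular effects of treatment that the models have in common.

Phosphosite intensities in these specimens arise from the balance of kinases and phosphatases in chronically treated tissue. That balance need not recover when plasma drug disappears. Dasatinib targets can remain suppressed for roughly one to three weeks, including in tumors that have resumed growing. Dismissing the frozen halves as too late would waste useful material, and sequencing cannot replace them, because the suppression can occur without any shared transcriptional change.

Enrich isobarically labeled peptides by phosphotyrosine immunoprecipitation and then metal affinity. Scale the channels by their supernatant medians to preserve any global reduction. Since baselines vary widely, form log2(treated / mean vehicle) separately for each model. Apply Benjamini–Hochberg correction to tests across models, require a consistent direction, and run kinase enrichment on the decreased phosphoproteins.

The expected signature joins Src family kinases with tensin, annexin and delta-catenin. Lower DDR1 and ephrin receptor phosphorylation supports attribution to dasatinib, provided that size, protein levels and immune infiltration do not explain it.

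This expectation rests on a single regimen. Its duration in a particular model must be checked with staggered collections.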